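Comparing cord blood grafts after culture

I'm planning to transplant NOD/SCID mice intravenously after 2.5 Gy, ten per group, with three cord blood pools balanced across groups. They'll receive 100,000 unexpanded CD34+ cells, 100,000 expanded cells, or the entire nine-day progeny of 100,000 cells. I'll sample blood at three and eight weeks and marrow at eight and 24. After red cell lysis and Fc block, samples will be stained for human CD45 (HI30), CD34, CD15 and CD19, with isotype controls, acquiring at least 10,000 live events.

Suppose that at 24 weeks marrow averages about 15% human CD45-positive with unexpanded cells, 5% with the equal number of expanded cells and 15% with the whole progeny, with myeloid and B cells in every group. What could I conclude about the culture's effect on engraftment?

You could conclude that culture roughly preserved the graft's total long-term engrafting capacity, with no detectable gain, while lowering that capacity per cell.

The whole-progeny group shows what became of the original 100,000 cells. After nine days, their descendants give the same 15% chimerism as uncultured cells. The equal-number group receives only a fraction of that progeny and reaches 5%, as expected if most of the added cells are progenitors and maturing cells that dilute the repopulating ones. Myeloid and B cells at 24 weeks show that durable output of both lineages survived culture.

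Could antibody binding to mouse cells account for these figures? It would have to label several percent of the marrow. HI30 is specific for human CD45, and with Fc block, live gating and isotype controls, background should be a small fraction of a percent. Even your lowest group gives about 500 positive events per 10,000, and all groups share the same irradiation and staining, so background cannot explain either the engraftment or the threefold difference.

Report individual mice and compare groups within each cord pool, with confidence intervals, since ten mice per group can miss a modest gain or loss. Chimerism is not a direct stem cell count, so putting a number on stem cell frequency would take limiting dilution. Your three- and eight-week samples will show whether the extra progenitors also bought faster early engraftment.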